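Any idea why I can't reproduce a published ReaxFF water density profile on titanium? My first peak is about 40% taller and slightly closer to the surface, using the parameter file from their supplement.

I'd suspect the analysis first, since narrower bins or a different surface reference can make a peak taller and shift it. Integrate both profiles to the first minimum. Matching areas suggest binning or broadening, while different areas suggest different adsorption.

- If the areas match, copy their bin width, surface definition and choice of oxygen or whole-molecule density. Check whether their slab was mobile, because freezing it sharpens the peak.
- If yours is larger, count hydroxyls and adsorbed oxygen over time. Water dissociates on titanium, so match their equilibration time, facet and oxide coverage.
- If it still differs, compare water temperature, charge equilibration and timestep (usually 0.1 to 0.25 fs). If they used ACKS2 and you used QEq, excess charge transfer could be pulling water toward the metal, so compare the slab's net charge under both.

Failing that, ask the authors for their input and the parameter file they actually ran, as supplements sometimes differ.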